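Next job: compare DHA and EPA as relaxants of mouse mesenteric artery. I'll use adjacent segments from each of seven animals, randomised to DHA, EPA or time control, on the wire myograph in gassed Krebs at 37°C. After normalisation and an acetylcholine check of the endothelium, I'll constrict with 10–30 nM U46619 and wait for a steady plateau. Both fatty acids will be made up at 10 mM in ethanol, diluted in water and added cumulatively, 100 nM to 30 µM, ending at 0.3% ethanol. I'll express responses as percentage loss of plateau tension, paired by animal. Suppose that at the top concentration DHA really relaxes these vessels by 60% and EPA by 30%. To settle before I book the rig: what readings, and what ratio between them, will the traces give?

Each reading will be the fatty acid's effect plus anything else that changes tension during the additions, so the things to size up are the ethanol and any fading of the plateau. Both arms share them, but a shared offset doesn't cancel in a ratio.

The vehicle arithmetic is right: 30 µM from a 10 mM stock is 0.3% ethanol, or about 50 mM, reached only at the last addition. That can nudge arterial tone, but I'd expect a small effect against an established U46619 contraction. U46619 also generally holds tone well, and I won't start until the plateau is steady.

How large would the offset have to be to matter? If ethanol and drift together added a rough 5 percentage points of relaxation, I'd read 65% and 35%, a ratio of about 1.9. Five points the other way would give 55% and 25%, or 2.2. Either shift is likely to be within the scatter between animals. Pulling the ratio down to 1.5 would take about 30 points, as much as EPA's whole effect, which is implausible for this vehicle on a stable plateau. The time control will show any fade, and giving it the matching ethanol additions covers both without using another segment.

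Expressing each response against its own plateau allows for differences in segment strength, while randomising adjacent segments and pairing by animal keeps differences in endothelial function from systematically favouring either compound.

I can book the rig as planned. At 30 µM, the traces should show about 60% relaxation with DHA and 30% with EPA, so a 5 mN plateau would fall to about 2 mN and 3.5 mN respectively. The DHA to EPA ratio at that concentration will be about 2:1.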